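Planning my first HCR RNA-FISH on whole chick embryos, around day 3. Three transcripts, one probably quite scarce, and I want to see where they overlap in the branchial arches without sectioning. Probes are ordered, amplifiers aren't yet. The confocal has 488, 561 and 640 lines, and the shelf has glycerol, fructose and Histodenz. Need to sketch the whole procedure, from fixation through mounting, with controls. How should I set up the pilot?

Put the scarce transcript in Alexa Fluor 647, the middle one in 546 and the most abundant in 488, where autofluorescence is worst. Before ordering amplifiers, check that your probe sets carry three different initiators, and match them. Allow about a week, with three embryos per condition.

1. Dissect in RNase-free PBS, remove the membranes and puncture the brain vesicles to prevent reagent trapping. Fix in 4% paraformaldehyde overnight at 4°C.
2. Wash in PBS with 0.1% Tween, dehydrate into methanol and leave at least overnight at −20°C.
3. Rehydrate and trim to the head and arches. Compare 5 and 15 minutes in 10 µg/mL proteinase K at room temperature, then postfix for 20 minutes and wash into 5x SSCT.
4. Prehybridise for 30 minutes, then hybridise overnight at 37°C in 500 µL, with probes at 4 nM, or 16 nM for the scarce target.
5. Wash four times for 15 minutes in probe wash buffer at 37°C, then twice in 5x SSCT. Handle these formamide buffers in the hood.
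6. Heat each hairpin separately at 95°C for 90 seconds and cool in darkness for 30 minutes. Equilibrate embryos in amplification buffer, then amplify overnight at room temperature with 60 nM of each hairpin.
7. Wash for two hours in several changes of 5x SSCT. Clear through graded buffered fructose to about 80% w/v, then mount with spacers, arches against the coverslip. Buffered 80% glycerol is easier if you only need the nearer arches. Concentrated Histodenz can dim xanthene dyes such as Alexa Fluor 488 and probably 546, so if you try it for more depth, compare one embryo's brightness before and after.

Include a hairpin-only control, an unstained embryo for autofluorescence and single-probe embryos for bleed-through. A transcript with a known pattern makes your positive control.

Scan sequentially with a long working distance 20x objective at 2 µm steps, and judge overlap in single planes, since projections create false overlap. If the scarce target stays faint, add more probe pairs.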